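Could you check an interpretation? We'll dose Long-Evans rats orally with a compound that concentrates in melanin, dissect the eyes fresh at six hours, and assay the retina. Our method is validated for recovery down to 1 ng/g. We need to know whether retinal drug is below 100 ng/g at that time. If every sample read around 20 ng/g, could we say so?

Most reviewers would ask whether a low value means poor extraction, but your validation answers that.

I looked harder at your use of untreated tissue, because people often settle for an inferior preparation when they assume that a harsher one would wipe out the signal. Alkaline extraction gets rejected for tuberculosis sequencing on those grounds, although usable DNA can come through it. In your system, 90 minutes in 10% formalin generally preserves drug well and leaves less pigment on the retina, so your fresh values may indeed be less accurate.

However, that matters only if the error could carry you across your threshold. Stray pigment adds drug, so a cleaner retina would fall even further below 100 ng/g. Yes, you could draw that conclusion. Keep the fresh dissection and report that the limit is met.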